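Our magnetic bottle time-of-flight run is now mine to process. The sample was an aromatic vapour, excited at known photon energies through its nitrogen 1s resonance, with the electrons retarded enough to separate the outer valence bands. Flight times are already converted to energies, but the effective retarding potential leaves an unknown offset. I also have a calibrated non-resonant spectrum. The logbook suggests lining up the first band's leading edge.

That edge depends on vibrational intensities, which motion in the core-excited state can rearrange whatever spectrometer collects the electrons. Aligning it could build a molecular change into my energy scale.

What I need is the most stable envelope, however broad. I'll blur the non-resonant spectrum to the bottle's resolution and compare isolated bands at each photon energy, letting height and offset float. From the band that changes least, I'll take the maximum's direct binding energy, BE_ref, and its resonant position, KE_ref. Adding (hν − BE_ref) − KE_ref to the converted energies removes the offset.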